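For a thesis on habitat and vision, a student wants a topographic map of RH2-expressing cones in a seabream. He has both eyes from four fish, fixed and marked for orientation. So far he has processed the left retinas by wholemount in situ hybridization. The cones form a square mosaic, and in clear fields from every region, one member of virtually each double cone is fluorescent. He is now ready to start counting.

**1. Which retinas should supply his densities, and why?**

He should use the right retinas and leave them unhybridized. Hybridization can depress counts and warp the map, most likely because cones come away during processing. The left retinas have already done their job by showing that each double cone represents one RH2 cell.

**2. How does he get an RH2 map from unlabelled tissue?**

He mounts it with the photoreceptors facing up and tallies pairs and single cones separately in about 200 systematic random frames, seeking a coefficient of error below 0.1. RH2 density is the number of pairs divided by frame area in mm², with each pair counted once. He checks for about two pairs per single cone, then smooths with a Gaussian kernel matched to his grid spacing.

**3. Could he just scale up the fluorescent counts?**

No. The effect is thinly documented, no general factor exists, and one multiplier cannot repair patchy loss. He can gauge his own shortfall from regional ratios of fluorescent to morphological density, remembering that shrinkage can make it look smaller.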